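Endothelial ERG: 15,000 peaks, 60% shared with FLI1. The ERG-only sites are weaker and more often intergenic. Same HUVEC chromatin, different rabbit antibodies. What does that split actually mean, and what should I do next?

Most likely, much of the split reflects detection rather than distinct binding. ERG and FLI1 recognise essentially the same motif, and 60% overlap is unsurprising with two different antibodies. Strong sites pass both thresholds, while weak ones, which are more often intergenic, pass only in the better ChIP. Some ERG-only peaks may also be noise or antibody cross-reactivity, and a minority may be truly ERG-preferred. Shared peaks needn't mean simultaneous binding, since either protein could occupy a site in different cells.

Start by plotting FLI1 signal over the ERG-only summits, alongside shared sites matched for ERG strength. Similar FLI1 signal in both groups points to thresholding. Compare usable depth and fraction of reads in peaks, and keep peaks passing IDR at 0.05. Restrict both lists to peaks overlapping public HUVEC DNase or ATAC regions and recalculate the split, since distal peaks in closed chromatin can be false despite a good FDR and would look factor-specific. Save the dropped peaks, and reconsider the filter if they are as rich in ETS motifs as the rest. With at least two biological replicates each, count reads over the combined peak set in DiffBind and look for sites departing from the overall trend, remembering that antibody efficiency still affects the ratio.

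For those that remain, check for a central ETS motif and overlap with public HUVEC H3K27ac data. Reproducible, accessible sites with motifs are good candidates. Irreproducible ones are probably noise, while reproducible ones lacking both features raise suspicion about the antibody.

The most useful experiment is to knock down ERG and FLI1 separately for about 48 hours, then do ChIP-qPCR with both antibodies at roughly six ERG-only sites, six shared sites and two negative regions. Real ERG signal should fall with ERG knockdown. Blot for both proteins, because ERG loss can also lower FLI1, and check that neither immunogen covers the conserved ETS domain, which could inflate the overlap. If knockdown is impractical, use a second antibody against a different epitope for each factor.

Until then, I'd describe these sites as "detected only with ERG" and base the biological conclusions on the reproducible, accessible set.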